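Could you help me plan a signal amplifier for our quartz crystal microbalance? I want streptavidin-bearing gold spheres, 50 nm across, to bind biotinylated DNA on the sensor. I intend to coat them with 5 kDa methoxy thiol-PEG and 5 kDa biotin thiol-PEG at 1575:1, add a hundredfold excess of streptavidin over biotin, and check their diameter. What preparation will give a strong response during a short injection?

Change your methoxy PEG to 3 kDa and keep the biotin tether at 5 kDa. With both at 5 kDa, these particles bind a biotin surface roughly ten times more slowly despite your protein excess, probably because neighbouring chains screen the biotin during loading. A short injection would deposit little gold.

Keep the 1575:1 molar ratio, which gives nominally five biotins per sphere. Drip the washed particles into stirred streptavidin to limit cross-linking, finishing at 170 nM protein and about 0.34 nM particles. Then wash thoroughly, since free streptavidin would occupy the biotins on your DNA.

Weak and active preparations have the same size distribution, so let the sensor judge them. Inject a fixed particle concentration over biotinylated DNA, under conditions where capture is well below the transport limit, and subtract the initial response slope on a sensor blocked with streptavidin.

If you must use your existing PEG, load at 1.7 μM streptavidin, which recovers most activity without extra aggregation. Otherwise, order the 3 kDa material and save the protein.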